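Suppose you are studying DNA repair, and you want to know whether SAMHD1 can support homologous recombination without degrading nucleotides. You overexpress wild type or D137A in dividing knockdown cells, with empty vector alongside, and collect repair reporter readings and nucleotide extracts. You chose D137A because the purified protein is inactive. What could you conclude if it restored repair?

You could not yet conclude that hydrolysis is dispensable. D137A damages the enzyme's switch while sparing its catalytic site, and overexpression can leave dNTPs partway between vector and wild type. Your rescue might involve that remaining activity.

So repeat the rescue with a catalytic mutant, D207N, at the same protein level. Then use the extracts to calculate vector minus mutant, divided by vector minus wild type. Your argument needs a rescuing mutant that scores about zero. The literature is divided on residual activity, so measure both mutants yourselves.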